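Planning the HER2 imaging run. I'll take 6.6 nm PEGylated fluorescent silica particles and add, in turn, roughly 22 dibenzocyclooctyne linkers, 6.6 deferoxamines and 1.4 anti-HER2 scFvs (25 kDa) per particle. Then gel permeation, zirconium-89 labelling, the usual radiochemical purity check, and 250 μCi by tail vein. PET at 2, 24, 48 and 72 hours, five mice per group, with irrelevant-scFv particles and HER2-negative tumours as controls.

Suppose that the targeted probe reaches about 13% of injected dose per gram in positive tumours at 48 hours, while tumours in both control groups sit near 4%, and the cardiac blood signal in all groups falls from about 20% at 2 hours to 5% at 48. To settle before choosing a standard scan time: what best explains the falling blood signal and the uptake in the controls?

PET reports where zirconium-89 is, whether or not it is on a particle or bound to HER2. The cardiac signal halves twice in 46 hours, an apparent half-life of about 23 hours, so where is it going?

I first wonder whether the additions make the particle too large for the kidney. A 6.6 nm sphere occupies about 150 nm³. Adding 35 kDa of scFv and roughly 20 kDa of linkers and chelators contributes around 70 nm³, giving a diameter near 7.5 nm, perhaps 8 with hydration. That should slow filtration, but largely stopping it would take something nearer 10 nm or more.

Could I be following released zirconium? Deferoxamine generally holds it adequately over three days, and the purity check excludes much starting free label. Loss large enough to explain the curve would light up the skeleton.

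Without any HER2 binding, would I still see tumours? Blood occupying roughly 5% of a tumour contributes only about 0.25% of the dose per gram at 48 hours, far short of 4%. However, circulating particles also cross leaky tumour vessels and drain poorly, which fits two different controls giving the same value.

I would attribute the falling blood signal mainly to gradual renal clearance, with some tissue distribution and hepatic uptake, and the control uptake to passive permeability and retention. The extra nine percentage points reflect HER2 targeting. Forty-eight hours is a sensible standard, with tumour-to-blood at 2.6 and targeted-to-control above 3, unless the 72-hour scan shows usefully better contrast.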